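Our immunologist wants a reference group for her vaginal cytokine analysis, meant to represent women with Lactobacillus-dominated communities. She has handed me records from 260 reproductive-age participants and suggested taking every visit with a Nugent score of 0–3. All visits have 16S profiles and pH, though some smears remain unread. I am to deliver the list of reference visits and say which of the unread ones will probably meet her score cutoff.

Her cutoff and her intended group can differ. Communities dominated by Enterococcus or Staphylococcus most often score 0–3, so the cutoff would admit them to a baseline meant to describe lactobacilli. On paper they should be excluded, with four points for lacking lactobacilli and nothing for cocci. In practice, having few Lactobacillus reads does not reliably push a smear into 4–6. Perhaps a few rods remain visible, or other Gram-positive cells get counted, but the cause is untested.

So I need a community label for every visit. I will align our taxon names with VALENCIA's and compare each profile with its fixed centroids, which keeps the labels independent of our sample mix. With p for the visit's proportions and q for the centroid's, the largest θ = Σpq / (Σp² + Σq² − Σpq) wins. I will examine poor fits and near ties by hand.

Pooling IV-C would hide the pattern among mixed scores. I will retain mixed C0 with some Prevotella, Streptococcus C1, Enterococcus C2, Bifidobacterium C3 and Staphylococcus C4.

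Next I will make two columns. The first predicts the unread smears: low for Lactobacillus types, low also for C2 and C4, high for communities rich in Gardnerella or BVAB1, and uncertain for the remaining IV-C. The second marks reference membership, which requires Lactobacillus dominance by sequencing as well as an observed low score. C2 and C4 get listed separately however well they score. I cannot use pH to remove them, since somewhat under half will probably be at 4.5 or below.

The low-score expectation comes from scant data on nonpregnant US women, and individual slides can run higher. I will check it against our blinded scores, counting both visits and women per subtype, after confirming which category boundaries our readers used. Unexpected slides will be re-examined for rods and cocci separately before I question either assay.

I will call the final group "Lactobacillus-dominated, Nugent 0–3", since neither measurement establishes health.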